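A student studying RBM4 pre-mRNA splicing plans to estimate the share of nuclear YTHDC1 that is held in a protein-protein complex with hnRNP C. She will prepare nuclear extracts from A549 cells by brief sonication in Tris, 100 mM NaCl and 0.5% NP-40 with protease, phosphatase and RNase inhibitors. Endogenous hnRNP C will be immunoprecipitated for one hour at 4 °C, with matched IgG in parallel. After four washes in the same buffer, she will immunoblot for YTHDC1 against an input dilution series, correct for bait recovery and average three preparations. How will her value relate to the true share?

I'll imagine she gets a clean IgG lane, a linear input series and three agreeing preparations, and the number is still wrong. What could pass all of that? Both proteins bind nuclear RNA. hnRNP C is extremely abundant and coats pre-mRNA, while YTHDC1 binds m6A on many of the same transcripts. Her buffer contains RNase inhibitors, and 100 mM NaCl with NP-40 leaves protein-RNA contacts largely intact. Pulling down hnRNP C will therefore bring along stretches of RNA and any YTHDC1 sitting on them. IgG captures none of those particles, so it stays clean, and correcting for bait recovery scales up the tethered signal along with the real one.

Is that enough to matter? Brief sonication shears RNA, but I'd expect fragments of hundreds to thousands of nucleotides, long enough to carry both proteins. With hnRNP C so widespread, a good part of the RNA-bound YTHDC1 could be within reach of it. Tethering could easily match or exceed true protein-mediated binding, and could account for the whole band.

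I also have to consider the opposite error, since weak complexes dissociate during dilution, incubation and four washes. That could be substantial for a transient interaction, but these are mild, cold conditions that also preserve the RNA bridges, and I see no reason for the two errors to cancel.

So I expect her value to overestimate the share in a protein-protein complex, possibly by a large factor, because it measures association through RNA as well. She should split each extract, keeping one half as planned and treating the other with RNase A/T1 or Benzonase plus magnesium, without RNase inhibitor. She should confirm digestion and recheck bait recovery and soluble input. The nuclease-resistant share is the figure to report, as an estimate of complexes stable enough to survive washing.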